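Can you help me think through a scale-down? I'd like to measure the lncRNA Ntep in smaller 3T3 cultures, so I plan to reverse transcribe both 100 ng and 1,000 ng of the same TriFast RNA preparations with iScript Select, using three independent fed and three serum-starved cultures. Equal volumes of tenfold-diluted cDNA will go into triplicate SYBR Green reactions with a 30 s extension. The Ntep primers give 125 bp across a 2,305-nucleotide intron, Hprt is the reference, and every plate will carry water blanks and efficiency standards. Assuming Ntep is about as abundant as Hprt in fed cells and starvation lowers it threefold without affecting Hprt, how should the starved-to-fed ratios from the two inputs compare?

Both inputs should give essentially the same starved-to-fed ratio, about 0.33, corresponding to a ΔΔCq of roughly 1.6 cycles.

Using 100 ng will delay both Ntep and Hprt by about 3.3 cycles, and that shared shift cancels on normalization. Both amounts are within the kit's working range, and a transcript as abundant as Hprt will remain comfortably measurable after the tenfold dilution and threefold fall.

An unintended product could pull the ratio toward one if it supplied much of the signal. Genomic DNA is the obvious candidate in a TriFast preparation, but its product would be about 2,430 bp, which competes very poorly with a 125 bp product during a 30 s extension. Nothing here suggests amplification of another transcript, and any such template would be diluted along with Ntep, so it would not make the two inputs disagree. Your water blanks will reveal appreciable primer-dimer signal.

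The 100 ng reactions may show slightly more scatter, but they should report the same threefold decrease and suit your smaller cultures.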